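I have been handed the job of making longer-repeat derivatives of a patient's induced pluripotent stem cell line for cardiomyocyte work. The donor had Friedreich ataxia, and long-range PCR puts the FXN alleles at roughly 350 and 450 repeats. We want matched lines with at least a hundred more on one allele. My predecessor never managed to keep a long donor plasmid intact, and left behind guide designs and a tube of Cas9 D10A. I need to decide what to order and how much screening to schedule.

What stands out is that this is the FXN triplet, and the enzyme I inherited only nicks. Nicking lengthens C9orf72 repeats, but has shown no detectable effect on expansion at FXN or TCF4. In mouse ES cells, a neighbouring double-strand break leaves most FXN tracts alone and adds 100–240 copies in around 3% of clones. I will order wild-type Cas9.

That evidence is limited, findings vary across labs, and my cells are human. I therefore need a pilot comparing nuclease, nickase and untreated subclones before scaling up.

I will use one guide cutting unique sequence about 15 bp from the tract. My starting recipe is 120 pmol of protein precomplexed with 230 pmol of guide per two million electroporated cells, without donor or selection. About 100 colonies per arm gives a 95% chance of a hit at 3%, but I would need 300 at 1%.

I will screen by PCR beside the parent, treating vanished bands as possible deletions. Long reads must cover both alleles and their flanks, and cut, unexpanded siblings will control for indels.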